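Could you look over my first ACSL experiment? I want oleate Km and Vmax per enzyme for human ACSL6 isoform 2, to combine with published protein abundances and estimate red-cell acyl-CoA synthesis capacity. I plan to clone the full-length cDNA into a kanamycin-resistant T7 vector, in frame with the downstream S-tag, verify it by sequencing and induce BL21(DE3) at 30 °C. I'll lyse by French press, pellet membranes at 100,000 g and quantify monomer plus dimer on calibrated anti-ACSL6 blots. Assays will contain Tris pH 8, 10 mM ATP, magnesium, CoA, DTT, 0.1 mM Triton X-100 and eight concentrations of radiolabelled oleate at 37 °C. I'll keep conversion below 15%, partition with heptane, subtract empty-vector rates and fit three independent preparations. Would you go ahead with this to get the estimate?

Vmax per enzyme is a ratio, and its denominator is less protected here than its numerator. Empty-vector subtraction reasonably accounts for bacterial FadD, low conversion limits substrate depletion, and heptane partitioning separates unreacted oleate from oleoyl-CoA. ATP should be near saturation. Oleate partitions into membranes and detergent, so Km will be an apparent value, but that matters little for a capacity estimate based on Vmax.

The blot, however, counts ACSL6 whether or not it works. A human membrane protein driven by T7 at 30 °C can misfold substantially, and the described 100,000 g spin collects inclusion bodies along with membranes. SDS then dissolves those aggregates, adding them to the measured bands. Counting monomer plus dimer avoids missing protein but does not establish activity. If only a fifth were folded, turnover would be underestimated fivefold, despite clean saturation curves and three agreeing preparations. That error would pass straight into the red-cell estimate, where the enzyme is presumably mostly folded.

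The construct could introduce a similarly invisible error. If the fusion is translated as intended, the S-tag extends the C-terminal domain, which rotates between the adenylation and thioester-forming steps. Such tags are often tolerated, so inhibition is only a possibility. However, every preparation would share any effect, and the empty vector could not expose it. Since detection uses anti-ACSL6 and there is no affinity purification, the tag offers nothing in return for that uncertainty.

Counting inactive protein is a substantial risk, while tag interference is less certain but easy to avoid. Proceed with two changes. Retain the native stop codon to express untagged enzyme, and remove aggregates by a low-speed spin followed by sucrose flotation, measuring activity and ACSL6 in the same recovered membranes. Some inactive enzyme may still remain, so the resulting turnover is probably a lower bound for these assay conditions, and the red-cell capacity derived from it will be a rough estimate.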